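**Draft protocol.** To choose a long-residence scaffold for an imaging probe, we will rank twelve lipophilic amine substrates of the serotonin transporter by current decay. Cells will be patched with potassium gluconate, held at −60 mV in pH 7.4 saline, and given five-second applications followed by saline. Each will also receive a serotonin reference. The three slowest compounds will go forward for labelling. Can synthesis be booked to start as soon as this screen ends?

**Comments.** Uneven expression is the obvious objection, but you are ranking rates, with a reference in every cell. The weaker point is that persistence stands in for binding among compounds that can also lodge elsewhere. Whatever penetrates a compartment beyond the reach of the rinse can re-emerge and keep a response going.

These amines can slip into the cytoplasm unprotonated and reactivate the transporter as they leave. Your slowest three might simply be those that load cells best, and the synthesis would be wasted. Experience varies among laboratories, so build a check into the screen and book the chemistry only after these steps:

1. Run everything at external pH 5.5 with 10 mM MES from the first day, keeping the pipette at 7.2. Confirm that serotonin's Km stays near 1 µM.
2. Estimate each compound's Km, and record buffer washout from five to ten times that concentration. Do not rank yet, since leakage and rebinding can outlast acidification.
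3. Repeat with a direct switch, within 100 ms, into 100 µM cocaine at pH 5.5. Include serotonin, which should give about 3 s⁻¹. A candidate's whole advantage may disappear here.
4. Retest with tenfold more substrate. Further slowing probably reflects residual permeation.
5. Advance only compounds that remain clearly slower than serotonin in blocker at the lower concentration, describing them as having either slow release or a slow conformational step.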